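This method is for comparing protein force fields against experimental structures and NOE distance bounds. Judging them on one protein or one metric overstates how general a winner is. In unconverged runs of about 15 ns on folded, ligand-free monomers with related GROMOS force fields, the choice of protein, and even of starting velocities, moves structural metrics more than the force field does. Expect force fields to differ on average by a few tenths of an ångström in size-normalized RMSD, and by a few hundredths in NOE violations, the latter within the noise. Gains on one metric often come with losses on another.

Replicate error bars on one protein miss the variation between proteins. Start by running about five diverse proteins in triplicate under identical conditions, and compare paired force-field differences in RMSD, hydrogen bonds, surface area, secondary structure and NOE violations. See whether the preferred force field changes with the protein or the metric.

If it changes with the protein, the first thing to try is a larger set. One way to analyze this is a mixed-effects model, with force field fixed, protein and nested replicate random, and false-discovery control on pairwise comparisons. Leave out each protein in turn to see whether one drives the result. Trade-offs between metrics persist even with dozens of proteins, so report them with effect sizes.

NOEs are ensemble averages weighted toward short distances, so scoring runs separately overstates violations when they visit different conformations. Calculate both per-run and pooled scores to see by how much. One way to pool short, equal-length runs is to take R = ⟨r^−3⟩^(−1/3) over all their analyzed frames, where r is the proton–proton distance. Sum max(0, R − upper bound) and divide by the total number of reported NOEs. Pooled scores have no replicate level in the model.

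A single residue, such as a phenylalanine, can account for a protein's largest violations. Inspect them against the structure, since a pattern that fits swapped ring hydrogens probably reflects misassignment. Rescore suspect assignments as ambiguous with pseudoatom corrections for every force field, and report both scores. Vanishing violations do not confirm misassignment, because looser bounds can also hide a misoriented ring or unsampled flips. Verify the assignment if the preference depends on it.

One protein in replicate is appropriate when the question concerns only that protein. For other force-field families, longer runs, disordered proteins or complexes, do the cheap rescoring anyway, and run the five-protein check before paying for dozens. By default, report a provisional preference only when it holds across proteins and metrics.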